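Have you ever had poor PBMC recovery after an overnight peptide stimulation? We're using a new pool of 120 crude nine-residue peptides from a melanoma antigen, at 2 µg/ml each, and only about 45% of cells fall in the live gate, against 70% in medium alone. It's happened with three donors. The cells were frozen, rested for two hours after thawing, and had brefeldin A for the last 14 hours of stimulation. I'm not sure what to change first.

I'd look at DMSO and total peptide load first. Your pool totals 240 µg/ml, which means 2.4% DMSO if mixed from 10 mg/ml stocks, plus crude synthesis residues. Try 0.5 to 1 µg/ml each, keeping DMSO below 0.5%, which may require lyophilising and redissolving the pool.

Fourteen hours of brefeldin A could also contribute if your medium control lacked it. With one donor, compare medium, matched DMSO, and full and quarter-strength pool, all with brefeldin, plus medium without it. Use a viability dye, since activation shifts scatter.

If brefeldin is responsible, shorten it to five or six hours, which suits nine-residue peptides and lets you rest the cells overnight. If only the pool kills, test subpools of 20 and reorder the offenders purified.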